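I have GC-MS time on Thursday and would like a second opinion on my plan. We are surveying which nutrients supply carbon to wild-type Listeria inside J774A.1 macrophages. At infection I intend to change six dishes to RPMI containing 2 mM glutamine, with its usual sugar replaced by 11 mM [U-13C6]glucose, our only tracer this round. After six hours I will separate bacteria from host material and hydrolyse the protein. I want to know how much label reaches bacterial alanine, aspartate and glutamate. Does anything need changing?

Your plan can go ahead. Glucose becomes a problem in these macrophages when the tracer is glycerol, where even 2.5 mM can prevent labelling of host and bacteria, and a brief glucose-free period is needed. Your tracer is glucose itself, supplied at the normal RPMI concentration, so there is nothing to withdraw.

Wash the monolayers at infection, add your labelled medium, and use it for any later changes. Run an unlabelled infection alongside as a background reference. At six hours, record host viability and bacterial counts, then hydrolyse, derivatise and measure the two fractions separately.

Once natural abundance has been removed, percentage 13C excess equals 100 × Σ(i × fᵢ)/n, where fᵢ is the share of molecules in which i of the n carbons are labelled. Report this for each amino acid in both partners.

Aspartate is a good indicator of bacterial synthesis, whereas alanine may arrive ready-made from the host. Describe the label as glucose-derived carbon, because the macrophage may convert the sugar before the bacteria receive it.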